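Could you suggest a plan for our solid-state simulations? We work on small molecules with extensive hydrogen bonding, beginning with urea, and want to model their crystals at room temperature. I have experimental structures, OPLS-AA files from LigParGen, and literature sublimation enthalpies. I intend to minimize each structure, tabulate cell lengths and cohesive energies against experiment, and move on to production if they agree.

Both columns could agree for a model that cannot sustain a crystal. Treat your files as a separate force field from tabulated OPLS-AA, because LigParGen computes its own charges. Urea's are much stronger, which probably explains why it becomes dense and amorphous.

First, compare your charges with the tabulated ones. Next, simulate both versions for at least 10 ns at room temperature and ambient pressure, using roughly 5 × 5 × 5 cells and independently scaled axes. Inspect the packing, and discard any model that loses it. Expect collapse for urea, but test your other compounds individually, since they may be fine.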